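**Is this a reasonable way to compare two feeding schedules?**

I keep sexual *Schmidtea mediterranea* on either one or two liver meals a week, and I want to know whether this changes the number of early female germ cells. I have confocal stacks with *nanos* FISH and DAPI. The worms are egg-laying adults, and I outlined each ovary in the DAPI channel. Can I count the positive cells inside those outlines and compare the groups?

**Best answer**

Whether a *nanos*-positive cell is a germ cell depends on age and location. Beside a new hatchling's brain, roughly 60% lack *piwi-1* and are probably somatic, so female counts at that stage need both probes.

You are scoring inside adult ovaries, where the large majority of *nanos*-positive cells really are germ cells. Go ahead with your stain, without a correction factor. Count each positive cell once, sum both ovaries, and compare the totals per worm. Stay within your outlines, since yolk progenitors outside them also express *nanos*.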